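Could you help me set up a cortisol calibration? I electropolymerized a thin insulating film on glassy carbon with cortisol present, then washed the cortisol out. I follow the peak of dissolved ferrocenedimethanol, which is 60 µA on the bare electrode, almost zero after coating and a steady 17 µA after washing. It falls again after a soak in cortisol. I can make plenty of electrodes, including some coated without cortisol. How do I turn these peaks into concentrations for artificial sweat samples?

Keep your probe and run an ordinary calibration. Ferrocenedimethanol causes trouble when extraction leaves an imprinted film so thin and porous that the probe reacts almost as freely as at bare carbon. Filling the cavities then barely changes the current, and you need a probe that is still hindered, usually ferricyanide first if the film is anionic. Your washed film passes only 17 of the original 60 µA, so it still limits the reaction.

1. Prepare imprinted and control films with identical coating and washing. Record the bare, coated and washed peaks for each, and call the last I₀. Set aside any electrode that returns to its bare current, since its film may be damaged.
2. Keep the probe concentration, buffer and scan settings fixed throughout.
3. Find the incubation time at which the response levels off in stirred, probe-free cortisol solution. Thirty minutes is a reasonable first try.
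4. For each standard, rinse a fresh film with a fixed volume of water, incubate it, rinse identically and record the peak I. Reuse films only if you have validated doing so, because repeated extraction can make them erratic.
5. Calculate S = (I₀ − I)/I₀ and fit S = a + b log₁₀ C over the linear region. Begin with replicate standards from 10 to 1000 nM in artificial sweat, and adjust the range as needed.
6. Calibrate the control films too. A slope close to that of the imprinted films means much of the response is nonspecific.
7. Run blank incubations to measure drift, and test a related steroid such as cortisone for interference.
8. Measure each unknown in the same way and calculate C = 10^((S − a)/b). Dilute samples that exceed the range, and confirm that you recover a known cortisol spike before reporting concentrations.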